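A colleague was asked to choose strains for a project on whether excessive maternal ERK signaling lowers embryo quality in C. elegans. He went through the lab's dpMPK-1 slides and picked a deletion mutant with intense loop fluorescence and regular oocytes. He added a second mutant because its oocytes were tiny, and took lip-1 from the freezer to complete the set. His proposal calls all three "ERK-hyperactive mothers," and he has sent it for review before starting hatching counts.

Hatching counts from this set could blame excess ERK for defects that arise with normal or reduced output. None of the three strains has yet earned its label.

The first resembles an rskn-1 mutant, in which ectopic loop dpMPK-1 coexists with suppression of activated Ras and enhancement of weak mpk-1. That precedent is limited to one allele and mainly qualitative observations, so his deletion may differ, but he must find out. The second could resemble ooc-5, which has small oocytes without altered dpMPK-1. As for lip-1, groups using an identical allele disagree over whether germline signal goes up or down.

He should revise the proposal as follows.

1. Above all, he should combine each mutation with weak mpk-1 and, separately, with gain-of-function let-60. Increased output predicts rescue of the oversized mpk-1 oocytes and a more severe let-60 phenotype. The opposite pair of results places the strain in a reduced-output group.

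2. He should score these doubles, their parents and wild type at 20 and 25 °C, because an interaction may appear at only one temperature.

3. He should replace the archived slides with a shared preparation. Genotypes are prelabeled with distinguishable marker antibodies, stained for dpMPK-1 in one tube and imaged on one slide at settings chosen for wild type.

4. He should record early pachytene, midpachytene, loop and proximal oocyte signals next to each single mutant's morphology. Precocious early pachytene activity, which accelerates meiotic progression, is the change associated with Ras-type small oocytes. Fluorescence restricted to the loop does not qualify a strain.

5. He should confirm each call with HTP-1 phosphorylation and inspect nuclear morphology. Pachytene extending past the loop would point toward too little signaling.

These tests establish direction for the output scored. To connect any hatching defect to excess ERK, including in his lip-1 stock, he should then ask whether weak mpk-1 relieves or aggravates that particular defect.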